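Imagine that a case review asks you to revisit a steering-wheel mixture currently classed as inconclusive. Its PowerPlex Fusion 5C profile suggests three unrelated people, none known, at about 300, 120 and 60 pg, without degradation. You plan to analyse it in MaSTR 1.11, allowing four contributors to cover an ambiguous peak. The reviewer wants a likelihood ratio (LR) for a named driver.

Question 1: If three is correct, does a Simple ("sub-source") LR of a million under four show that he contributed?

Answer: No. That overcount gives even non-contributors about ten thousand to tens of billions.

Question 2: Which figure should you quote?

Answer: Quote Overall ("sub-sub-source"), which leaves non-contributors at about 1 or less.

Question 3: Why not always choose the smaller count?

Answer: With one too few, Overall excludes most true minor or equal donors. Although nobody can promise that rerunning improves an unknown mixture's interpretation, run three and four and show the reviewer any conflicting conclusions.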